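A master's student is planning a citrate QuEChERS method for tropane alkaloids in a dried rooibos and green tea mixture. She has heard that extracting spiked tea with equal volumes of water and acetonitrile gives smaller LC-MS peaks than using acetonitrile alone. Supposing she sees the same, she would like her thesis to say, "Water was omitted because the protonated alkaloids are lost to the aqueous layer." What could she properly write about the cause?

She should start without water and report the peak difference plainly, but offer loss to the aqueous layer only as a possible explanation.

**1. Why would smaller peaks not establish her sentence?**

Two explanations predict them. The alkaloids are protonated at citrate pH and might remain in the layer she discards. Alternatively, water might extract more matrix compounds that suppress ionization, shrinking the peaks with no alkaloid lost. She could write, "Hydration reduced the peak areas of spiked alkaloids, possibly through loss to the aqueous phase, increased ion suppression or both."

**2. What work would let her say more?**

She should first follow the dry green tea recipe unchanged. A 2.5 g portion is vortexed in 20 mL of acetonitrile for 1 minute and shaken for 30 minutes. It then receives 1 g of magnesium sulfate, 0.25 g of sodium chloride, 0.25 g of trisodium citrate dihydrate and 0.12 g of disodium hydrogen citrate sesquihydrate. After vortexing and centrifugation, the extract is cleaned with PSA and magnesium sulfate and concentrated twentyfold into methanol.

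Parallel portions receive water, with acetonitrile, salts and shaking kept equal. For both treatments, she spikes one set of blanks before extraction and another equivalently in the final extract, then compares raw areas.

A lower before-to-after ratio with water lets her write "extra loss during preparation," although it does not locate the loss. Smaller final-extract peaks with water let her write "extra suppression." If neither appears, she reports that water cost no spike signal in her mixture.

**3. Could she then claim that dry extraction is better for real samples?**

That claim requires extracting naturally contaminated tea by both routes, since added standards cannot demonstrate release from plant fragments. She should include such material, report it separately from the spikes, and keep the method dry unless her own comparison supports hydrating.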